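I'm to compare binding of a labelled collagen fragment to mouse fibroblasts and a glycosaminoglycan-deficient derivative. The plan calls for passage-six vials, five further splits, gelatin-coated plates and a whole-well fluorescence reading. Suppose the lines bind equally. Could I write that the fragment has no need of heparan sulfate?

I'd be trusting a description that predates five rounds of regrowth. Whichever cells multiply best gain ground at each round, whether or not they fit the description. T cell cultures carrying an HIV reporter lose integrated copies over days, probably because expressing cells fall behind, and a late measurement can miss a real drug effect.

My equivalent would be deficient fibroblasts giving way to producers. The well averages would converge, and I'd dismiss a real interaction.

Even low-passage deficient CHO stocks can turn mostly heparan sulfate-positive within weeks, cause unknown. For fibroblasts that is only a suspicion, but it leaves equal binding inconclusive. I'll run 10E4 flow staining on both lines on assay day, gating live cells and including a secondary-only control. If the mutant is mixed, I'll subclone at 0.5–1 cell per well and retest a uniformly negative clone before writing that sentence.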